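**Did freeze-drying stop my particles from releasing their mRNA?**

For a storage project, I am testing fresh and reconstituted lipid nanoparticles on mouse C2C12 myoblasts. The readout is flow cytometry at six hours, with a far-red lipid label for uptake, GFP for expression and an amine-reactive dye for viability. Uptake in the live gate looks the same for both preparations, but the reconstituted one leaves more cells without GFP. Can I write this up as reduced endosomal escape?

**Best answer**

You could get the same plots if the reconstituted material injures more cells. Cells damaged by lipid nanoparticles can retain almost normal particle fluorescence while producing next to no protein, and something like half may slip past an amine-reactive dye. That shortfall is known only for eFluor 450 in HeLa, so check your own combination.

For each preparation, project the particle-positive, GFP-negative events onto forward and side scatter. Look for a group that has moved down in forward scatter relative to untreated myoblasts.

Next, put unfixed treated cells in calcium-containing binding buffer with titrated Annexin V and 5 µg/mL propidium iodide. Leave them in darkness at room temperature for 15–30 minutes, top up with buffer and run them without washing.

If the shifted group takes these stains, report it as damage and give its size for each preparation. Then compare expression within the unstained main population. A deficit that persists there could reflect escape, although degraded mRNA could also explain it. If nothing shifts and the stains agree, your original gating stands.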